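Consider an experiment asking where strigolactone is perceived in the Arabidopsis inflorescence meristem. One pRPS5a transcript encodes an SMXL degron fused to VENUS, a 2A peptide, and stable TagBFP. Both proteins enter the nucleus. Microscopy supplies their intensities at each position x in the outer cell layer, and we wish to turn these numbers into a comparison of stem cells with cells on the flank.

Let both proteins be made at rate p(x). At steady state, TagBFP fluorescence is p(x)b(x), where b combines brightness and lifetime. VENUS fluorescence is p(x)v(x)f(x), where v is the corresponding factor and f is the fraction remaining under degron-dependent turnover.

Dividing cancels production and leaves R(x) = f(x)v(x)/b(x).

Reading R directly as hormone response requires v/b to be uniform. Here it is not: degron-free pRPS5a-driven VENUS-2A-TagBFP, for which f = 1, gives a lower ratio at the meristem center, for unknown reasons. Raw ratios can therefore overstate stem-cell signaling.

That same degron-free line measures the unwanted factor. Image it identically, divide each meristem's ratios by its peripheral median, and average aligned meristems to obtain B(x). Then R′(x) = R(x)/B(x) is proportional to f(x).

For two zones, calculate D = R(center)/R(periphery) per plant. It follows that Q = mean D(sensor)/mean D(control) estimates f(center)/f(periphery). Bootstrap plants from both lines, and infer stronger central signaling only when Q is convincingly below one.

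The cancellation assumes that both lines share one multiplicative bias. This has not been validated, so seek independent evidence too.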